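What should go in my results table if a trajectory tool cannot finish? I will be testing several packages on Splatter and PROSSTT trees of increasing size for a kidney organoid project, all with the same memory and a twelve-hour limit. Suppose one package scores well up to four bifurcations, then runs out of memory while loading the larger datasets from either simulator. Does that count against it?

Yes, it does. You would question the simulation if a tool returned poor orderings on trees whose branches lay near earlier segments, as often happens in Splatter embeddings. Your package would be crashing during loading, on data from either simulator, before branch geometry comes into play. That failure belongs to the implementation. Give its accuracy for the sizes it completes, state the memory and time limits, and keep the larger trees for the other packages. Mark the unfinished runs as failures and count them in your recommendation.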